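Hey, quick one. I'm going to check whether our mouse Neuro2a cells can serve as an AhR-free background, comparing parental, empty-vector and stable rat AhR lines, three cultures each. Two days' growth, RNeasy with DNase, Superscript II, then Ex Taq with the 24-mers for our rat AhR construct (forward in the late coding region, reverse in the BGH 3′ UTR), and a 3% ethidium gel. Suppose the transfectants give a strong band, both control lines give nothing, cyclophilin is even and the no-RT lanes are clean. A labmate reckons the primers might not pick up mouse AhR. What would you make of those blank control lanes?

Let me follow a native mouse Ahr transcript through this, supposing the parental cells make plenty. It is present after two days of growth, is protected from RNases once the lysis buffer arrives, binds the column and survives the DNase. With oligo(dT) or random priming, it is copied into cDNA alongside cyclophilin. Could it be lost along the way? Even cyclophilin and strong transfectant bands make a general extraction or reverse transcription failure very unlikely, so I expect it to reach the PCR tube.

Now it meets the primers. The forward 24-mer may well anneal, since rat and mouse coding sequences are similar. The reverse primer, though, needs the bovine growth hormone 3′ UTR supplied by the vector, and my mouse transcript ends in its own UTR. Even with a perfect forward match, it gets at most linear copying, which won't give a band on an ethidium gel. That is more decisive than a few species mismatches, because one binding site is missing altogether, however abundant the message is.

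In the empty-vector cells, a vector transcript may carry the BGH sequence, but it has no AhR sequence for the forward primer. Only the rat construct puts both sites on one molecule. I would therefore get exactly this gel whether Neuro2a had abundant endogenous AhR or none.

So your labmate is right. The blanks show that the controls lack the construct transcript, and the transfectant bands with clean no-RT lanes confirm its expression, but neither tells you whether the background is AhR-free. I would rerun the same cDNA with intron-spanning primers that both sit within mouse Ahr, using mouse liver or Hepa-1c1c7 as a positive control. If that is negative, I would confirm with an immunoblot that detects mouse AhR and check for agonist-induced Cyp1a1 or XRE reporter activity, with the rat AhR line for comparison.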